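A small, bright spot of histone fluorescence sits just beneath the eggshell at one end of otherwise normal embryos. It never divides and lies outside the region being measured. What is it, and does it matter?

It is almost certainly a polar body, which is normal and does not matter for your measurement. The oocyte discards surplus chromosomes into two tiny cells during meiosis. Those chromosomes carry tagged histone and are tightly condensed, which is why the spot is so bright.

Assuming these are C. elegans embryos, the first polar body becomes trapped in the eggshell layers and stays put, which fits your description. The second lies against the embryo and is usually engulfed during the early divisions, so seeing only one is common. Polar bodies generally mark the anterior, although sperm occasionally enters at the same end, so confirm the orientation from the larger daughter at first cleavage.

Just keep the spot out of background regions and automated nuclear counts. If you use automatic thresholding or normalize to the brightest pixel, mask it first, since it can skew both. Otherwise, keep these embryos in the dataset and carry on.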